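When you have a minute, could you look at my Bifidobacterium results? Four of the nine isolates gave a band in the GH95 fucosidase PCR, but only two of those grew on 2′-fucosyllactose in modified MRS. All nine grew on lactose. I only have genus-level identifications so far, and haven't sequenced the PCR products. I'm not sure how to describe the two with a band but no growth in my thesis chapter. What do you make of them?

Most likely they carry a fucosidase gene but cannot import 2′-FL. Most bifidobacteria digest it inside the cell and need a dedicated ABC transporter, and many B. breve strains have GH95 yet fail to grow on it. B. bifidum is the main exception, as it cleaves 2′-FL externally.

I would check the possibilities in this order:

- Sequence all four amplicons, since the bands could be nonspecific, and identify the species by groEL sequencing, which resolves them better than 16S.
- Repeat growth on 1% filter-sterilised 2′-FL for 72 hours to catch slow starters, including lactose, no sugar and one of your growers as controls. Run the supernatants on TLC, where intact 2′-FL would fit a lack of uptake or expression.
- If the chapter needs a mechanism, sequence the four genomes and look for missing transporter genes or a disrupted fucosidase. If a non-grower has an intact fucosidase with either a secretion signal or a complete transporter, retest it in a second medium, such as yeast-Casitone, in case the broth is masking use.

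For now, you could write: "Two isolates yielded an amplicon with GH95-targeted primers but did not grow on 2′-FL in modified MRS, despite growing on lactose. Amplicon identity was not confirmed." Call them "PCR-positive, growth-negative" and keep the transporter explanation for the discussion. It is a perfectly reportable result, and your lactose controls show that the medium supports growth, though they do not test 2′-FL use.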